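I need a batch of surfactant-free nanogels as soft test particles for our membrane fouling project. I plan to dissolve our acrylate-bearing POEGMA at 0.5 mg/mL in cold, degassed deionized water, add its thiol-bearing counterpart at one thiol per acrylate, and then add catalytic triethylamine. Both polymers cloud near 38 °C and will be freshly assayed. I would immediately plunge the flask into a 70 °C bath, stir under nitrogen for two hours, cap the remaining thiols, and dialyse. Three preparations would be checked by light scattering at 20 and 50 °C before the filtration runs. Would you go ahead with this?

Your scheme depends on the chains collapsing into small aggregates before much crosslinking occurs. Triethylamine starts the reaction as soon as it goes in, but in a cold solution at 0.5 mg/mL, little coupling between chains should happen before the flask heats through. Bulk gelation is very unlikely at that dilution.

The amine also raises the pH, which could encourage ester hydrolysis at 70 °C and disulfide formation. A catalytic amount relative to so little thiol is a very small dose of base, however, and the thiols partly buffer it. I would expect addition within the concentrated polymer droplets to outrun hydrolysis, while degassing and nitrogen limit oxidation. The thiolate it creates adds charge and may raise the cloud point, but you have about 30 degrees of margin, and some charge should help keep surfactant-free particles apart. The accompanying salt is far too dilute to screen that appreciably.

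Heating could sort the polymers into separate particles if one collapsed much earlier, but their matched cloud points and similar backbones favour mixing, and fresh assays protect the stoichiometry. Capping removes thiolate charge, so the particles might become stickier when hot, although swollen POEGMA should keep them dispersed at room temperature. It also removes groups that could otherwise link particles during storage. Leftover amine and capping reagent could affect fouling, but dialysis clears both.

The exact size is the part I am least sure of, and your measurements address it. Particles that persist at 20 °C after dialysis are good evidence of crosslinking, since merely aggregated chains should redissolve. Shrinkage at 50 °C will show that they respond as gels, whereas growth would reveal aggregation when hot. Three preparations will tell you whether the heating step is reproducible.

Yes, I would go ahead as written, and move on to filtration once the three batches give comparable size distributions.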